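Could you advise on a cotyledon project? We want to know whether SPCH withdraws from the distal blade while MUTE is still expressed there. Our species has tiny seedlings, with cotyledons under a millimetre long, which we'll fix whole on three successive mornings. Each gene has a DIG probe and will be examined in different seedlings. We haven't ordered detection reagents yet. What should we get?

Your conclusion will depend on telling "a few left" from "none left". As any population dwindles, a method that favours massed signal can report its disappearance early. If distal SPCH persists in occasional cells, you might announce its withdrawal while it still shares that region with MUTE.

True leaf primordia give grounds for caution. There, the usual NBT/BCIP stain can show SPCH at the base yet miss single cells farther out, understating its range and its overlap with MUTE. The stain is probably just less sensitive. I can't say that cotyledons will do the same, but splitting one harvest between colour and fluorescence should tell you.

For the main series, order mouse anti-DIG, peroxidase-conjugated goat anti-mouse and Alexa Fluor 488 tyramide, and use them for both genes, separate seedlings notwithstanding. Quench with hydrogen peroxide first, and adjust development until sense probes give nothing. Make ClearSee from 10% xylitol, 15% sodium deoxycholate and 25% urea (w/v), add 1% Calcofluor White, and soak for two days. Then search the distal epidermis cell by cell in confocal stacks.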